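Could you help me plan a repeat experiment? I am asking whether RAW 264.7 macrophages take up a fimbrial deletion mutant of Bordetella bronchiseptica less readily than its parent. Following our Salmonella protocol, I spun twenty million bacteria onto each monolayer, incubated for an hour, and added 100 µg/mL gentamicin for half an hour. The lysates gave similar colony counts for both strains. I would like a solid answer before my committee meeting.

First find the gentamicin concentration that leaves no detectable survivors of either strain. Put twenty million bacteria in assay medium without macrophages, treat for 30 minutes at 37 °C with 0.25, 0.5, 1 or 2 mg/mL, wash off the drug, and plate each sample entirely. Take the lowest concentration that consistently yields blank plates. You may need 1 mg/mL, ten times your Salmonella dose, though that value is not established across isolates.

This matters because true recovery can be around 0.01%, or 2,000 colonies from your inoculum. A tiny surviving fraction stuck to the cell surface could outnumber them and make different strains look alike.

For the repeat, let about 100 bacteria per macrophage infect for an hour with no spin. Centrifugation hastens cytotoxic injury, and injured cells stop sheltering their bacteria from gentamicin. After the drug treatment, compare lactate dehydrogenase release with uninfected wells, and lower the inoculum if it is elevated. Wash, lyse with 0.5% Triton X-100, and express colonies as a percentage of input. Back up the comparison with inside/outside microscopy.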